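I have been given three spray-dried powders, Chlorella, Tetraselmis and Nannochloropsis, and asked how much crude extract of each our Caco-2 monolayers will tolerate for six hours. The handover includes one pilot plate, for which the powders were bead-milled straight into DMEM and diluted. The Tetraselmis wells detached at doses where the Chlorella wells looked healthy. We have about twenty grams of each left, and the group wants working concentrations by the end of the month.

That pilot tested the algae plus whatever dried onto them. Even freshwater Chlorella carries growth-medium residue, and I cannot spin or filter it out once it dissolves in a lysate. I need to wash before milling. Tolerance might double or rise by orders of magnitude, so I cannot just rescale the pilot.

I will gently suspend each powder at 10% w/v in isotonic medium, pellet at the lowest effective speed, and repeat, saving both supernatants. After restoring the starting volume, I will bead-mill at 4°C, confirm breakage microscopically and clear coarse debris at 200 × g for 10 minutes.

Washed and unwashed extracts then go on side by side for six hours, in tenfold steps from 1% to 0.0001%, based on starting powder weight. I will refine near each washed extract's limit, take half that dose and confirm viability.

Salts are only the suspected culprit, so I will test the supernatants at matching powder-equivalent doses and wash again if the second is toxic. I will also compare protein and pigment across fractions, since an extract depleted by leakage would look gentler too.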